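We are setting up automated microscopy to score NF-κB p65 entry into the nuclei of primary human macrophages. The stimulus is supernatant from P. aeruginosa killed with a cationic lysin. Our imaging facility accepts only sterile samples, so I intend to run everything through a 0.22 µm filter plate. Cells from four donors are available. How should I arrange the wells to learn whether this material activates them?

Give every donor paired wells, one receiving unfiltered supernatant and one receiving its filtrate, alongside vehicle controls. Lysins may gather bacterial stimulants into aggregates too large for the pores, so filtrate alone could leave p65 in the cytoplasm and falsely suggest an inert sample. That mechanism is unproven, but your pairs will reveal any loss.

For the facility, document sterility by culture. Neutralize the lysin in a 100 µL aliquot, plate it, and confirm that nothing grows overnight or longer at 37°C. Draw your conclusion about activation from the unfiltered wells.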